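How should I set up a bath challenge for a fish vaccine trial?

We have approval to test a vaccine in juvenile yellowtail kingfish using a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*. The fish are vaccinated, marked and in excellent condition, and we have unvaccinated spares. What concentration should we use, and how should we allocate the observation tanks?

Settle the entry site first. Brief baths give low, erratic mortality in intact kingfish even at 10⁷ CFU/mL, so adjusting concentration is unlikely to help. With approval for wounding, anesthetize every fish and make a 1–2 mm tail cut just before immersion, which makes mortality dose-dependent. The evidence is limited, so pilot 10⁴–10⁷ CFU/mL in cut spares alongside intact ones, and choose the dose giving 60–80% mortality. Put equal numbers of each marked group in every tank, since uninjured fish rarely catch this infection from tankmates. Check for spread using cut, sterile-bath controls, housed both with them and separately.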